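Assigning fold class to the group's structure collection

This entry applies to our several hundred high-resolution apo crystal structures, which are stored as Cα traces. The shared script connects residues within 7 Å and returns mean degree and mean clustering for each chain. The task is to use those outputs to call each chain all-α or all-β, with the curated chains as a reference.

1. Override the default and scan 5.0–8.5 Å, retaining chain neighbours. At 7 Å both classes contain plentiful triangles, which makes useful averages look uninformative.
2. Sample every 0.1 Å below 6 Å. Helices stand out near 5.5 Å, but that distinction collapses by 5.0 Å, where mostly backbone links remain.
3. Fit a logistic regression to both outputs at each setting, choosing the setting on training chains. Score reserved families afterwards, because tuning flatters accuracy.
4. Record which distances work, since the next user has little margin for error.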